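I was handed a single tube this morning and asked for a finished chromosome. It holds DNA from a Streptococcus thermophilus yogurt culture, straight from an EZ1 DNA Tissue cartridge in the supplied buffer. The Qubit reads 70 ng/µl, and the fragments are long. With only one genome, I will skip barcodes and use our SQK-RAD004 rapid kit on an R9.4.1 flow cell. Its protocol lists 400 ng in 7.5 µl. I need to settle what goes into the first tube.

Every microlitre of extract is also a microlitre of elution buffer that the transposase has to tolerate. Reaching 400 ng would take 5.7 µl, and EZ1 buffer reportedly inhibits rapid preparations above 2 µl, possibly owing to its sodium azide. Dropping the barcodes still leaves me with a transposase step, so I should take the same precaution.

I will mix 2 µl of extract with 5.5 µl of nuclease-free water. That gives 140 ng, and about 125 ng can close a chromosome, so dilution should suffice. Had the mass been far lower, I would have used 1× AMPure beads, eluted in about 20 µl of water and recalculated from a fresh reading.

These figures are loosely established and come from the barcoding version of the kit, so I will treat them as a starting point. I want at least 50× coverage. If reads are scarce, I will compare a few eluate volumes with a bead-cleaned aliquot before deciding that I need more DNA.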